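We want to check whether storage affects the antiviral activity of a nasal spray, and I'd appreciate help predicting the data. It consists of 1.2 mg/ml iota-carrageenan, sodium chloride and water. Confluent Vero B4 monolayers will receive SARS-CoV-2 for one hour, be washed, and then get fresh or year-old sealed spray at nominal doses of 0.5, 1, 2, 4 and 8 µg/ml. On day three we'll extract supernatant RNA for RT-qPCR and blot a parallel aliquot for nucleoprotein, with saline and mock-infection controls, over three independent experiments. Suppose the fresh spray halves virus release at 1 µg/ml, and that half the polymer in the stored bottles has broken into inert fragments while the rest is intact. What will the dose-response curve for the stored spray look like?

If half the polymer is intact and the fragments are inert, each nominal dose of stored spray supplies half as much active material. Adding it after infection still allows inhibition, because three days permits further rounds of cell entry that carrageenan can block.

A wrong curve with normal controls would most plausibly originate in RNA extraction. Sulfated polysaccharides can copurify with RNA and inhibit reverse transcription or PCR, and neither the saline nor the mock control would reveal this. Fragments without antiviral activity might still inhibit the enzymes, making stored spray appear more potent than it is. Mimicking a halving of virus takes only a one-cycle delay, so the possibility deserves attention. However, near the midpoint the medium contains just 1 to 2 µg/ml, only part of which should survive extraction, and any interference is likelier at the highest doses. The nucleoprotein blot is also independent of these enzymes and would expose a large false reduction. Adding 8 µg/ml of each spray to untreated viral supernatant just before extraction would detect a smaller one. Interference is therefore unlikely to conceal the loss of potency.

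The stored spray should give a curve of the same shape shifted twofold to the right, about 0.3 log units, with half-maximal inhibition at a nominal 2 µg/ml. Stored doses of 1, 2, 4 and 8 µg/ml should match fresh doses of 0.5, 1, 2 and 4 µg/ml. The maximum attainable inhibition is unchanged, although the stored spray may not reach it within this range, and the blot should show the same shift less precisely.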